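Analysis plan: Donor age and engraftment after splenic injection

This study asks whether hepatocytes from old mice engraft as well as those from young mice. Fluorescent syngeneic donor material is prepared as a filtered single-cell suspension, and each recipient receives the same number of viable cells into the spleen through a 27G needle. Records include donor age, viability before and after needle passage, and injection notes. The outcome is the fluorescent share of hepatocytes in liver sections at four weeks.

We considered whether preparation size should be an experimental factor. It matters when thyroid fragments are grafted into the mouse spleen, where fine mincing can eliminate the graft, probably by disrupting follicles and their capillaries. Because perfusion resumes in about two days, pieces near 0.7 mm delivered by 20G needle are preferred there. Findings differ among laboratories, so anyone grafting fragments should confirm that choice at equal mass.

Our material consists of single hepatocytes, which travel through the portal circulation and engraft individually. There is no multicellular structure for larger pieces to preserve. We will therefore retain the standard suspension and needle, with no size comparison.

An observer blinded to donor age will count fluorescent and total hepatocytes in systematically sampled fields from the same liver lobes in every recipient. Counts will be pooled into one percentage per mouse, then averaged across recipients sharing a donor. We will compare old and young donors with Welch's t test and report the mean difference with its 95% confidence interval. Viability and injection leaks will be tabulated by group.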